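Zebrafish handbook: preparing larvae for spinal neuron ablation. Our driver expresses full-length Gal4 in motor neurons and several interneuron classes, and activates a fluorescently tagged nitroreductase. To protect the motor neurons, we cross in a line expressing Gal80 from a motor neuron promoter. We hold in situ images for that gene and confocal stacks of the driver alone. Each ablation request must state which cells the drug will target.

Do not complete the request by deleting the in situ pattern from the driver pattern. Gal80 works by binding Gal4, so a cell can make some and still express nitroreductase.

1. Record driver brightness and, where possible, native protein staining for each class. Moderately driven, stained cells will probably switch off, and unstained cells will probably stay on. The brightest may escape despite staining.
2. Image larvae of the final genotype and copy number beside siblings lacking Gal80, at the treatment age. This is the deciding step, because repression depends on the pairing and the cell type.
3. Counterstain for motor neurons, so that you can recognise cells that have gone dark.
4. Inspect ventral roots as well as somata. A labelled axon can reveal a cell that counts miss.
5. If motor neurons remain fluorescent, try two Gal80 copies or another motor neuron Gal80 line, then reimage. More repressor may help, but success is not guaranteed.
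6. List every class still labelled as a target, since its loss could explain a swimming defect.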